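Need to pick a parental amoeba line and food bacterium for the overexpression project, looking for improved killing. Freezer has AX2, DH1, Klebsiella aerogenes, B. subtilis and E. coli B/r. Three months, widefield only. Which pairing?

I'd take AX2 with Klebsiella aerogenes, provided a first-week pilot shows room to improve. AX2 grows and transforms reliably, and Klebsiella is the standard food, with well-established GFP killing assays that work on widefield. The risk is that controls kill it too quickly for you to see a gain.

1. In weeks one and two, get GFP into Klebsiella and E. coli B/r, and film both with AX2. Use about three bacteria per amoeba in phosphate buffer at 22°C, with frames every 30 seconds for two hours.
2. Aim for a median of roughly 15 to 20 minutes from engulfment to signal loss. Denser cultures can destroy Klebsiella more slowly, though this needs checking in your AX2. Try harvesting at 0.7, 2, 3.5 and 5 million cells/ml, and take the lowest density that is slow enough with normal movement and feeding. If Klebsiella still goes dark within five minutes and B/r lasts longer, switch.
3. Meanwhile, transform AX2 with your construct and empty vector, selecting in 10 µg/ml G418. Check expression and freeze stocks by week five.
4. Use the remaining time for about eight independent experiments with two independent transformants, scoring about 30 bacteria each. Match harvest densities, since a denser control can fake an improvement.

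DH1 is better if you need to match mutants made in that background, such as kil1 or kil2. Those slow killers are also your fallback if both bacteria disappear too fast. I'd choose B. subtilis only if your gene is expected to target Gram-positives, since chains and spores complicate scoring. Wash out G418 the day before filming.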